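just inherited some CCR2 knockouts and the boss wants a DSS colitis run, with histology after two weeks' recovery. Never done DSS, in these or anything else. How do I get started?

Start with a dose pilot, because DSS severity varies with batch and facility. Once approvals and genotypes are confirmed, try 1.5%, 2% and 2.5% (assuming C57BL/6), with three mice per genotype per dose.

- Use sex-matched mice aged 8 to 12 weeks, with wild-type littermates or co-housed controls.
- Give colitis-grade DSS (36 to 50 kDa) in drinking water for five days, refreshing every two days, then plain water for fourteen. Buy one lot for everything.
- Record weight, stool and bleeding daily. Aim for 5 to 15% loss, usually worst after withdrawal, and agree humane endpoints beforehand.

Then run eight to ten per genotype, plus water-only controls. Measure colon length and fix Swiss rolls for blinded H&E scoring. Add a day eight cohort, since milder initial injury in knockouts could masquerade as better healing.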